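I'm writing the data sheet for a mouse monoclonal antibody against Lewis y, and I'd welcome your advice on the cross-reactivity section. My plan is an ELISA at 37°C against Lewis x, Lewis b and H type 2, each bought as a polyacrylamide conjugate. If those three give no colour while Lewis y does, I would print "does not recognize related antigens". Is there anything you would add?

Those blanks would not justify that sentence. Canine norovirus-like particles can bind a glycan on albumin that they miss on polyacrylamide, and in a few experiments they bind weakly at 4°C to glycans negative at 37°C. Whether your antibody behaves similarly is unsettled, so don't treat one carrier as representative. Add the albumin conjugates, rerun negatives at 4°C, and cross-check on glycosyltransferase-transfected cells against empty-vector controls. Print any cross-reaction with its conditions, and for the others write "no binding detected on albumin or polyacrylamide conjugates at 37°C or 4°C".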